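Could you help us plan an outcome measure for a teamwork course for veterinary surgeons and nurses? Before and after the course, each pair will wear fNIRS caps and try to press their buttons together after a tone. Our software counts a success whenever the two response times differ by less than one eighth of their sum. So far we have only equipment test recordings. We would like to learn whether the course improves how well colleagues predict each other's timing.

Change the scoring before you collect baselines. Quick reactions to a tone are naturally alike, so colleagues who ignore each other and race can succeed on most trials. Your score could then look excellent before any teaching. Merely omitting speed from the instructions leaves that option open.

Take each response time (RT) in seconds from tone onset. Convert it to A = (exp(RT) − 1)/2.5 if it is under 1.6 s, and use A = RT otherwise. Count a success when |RT1 − RT2| < (A1 + A2)/8. This smoothly narrows the allowance for fast presses, from 75 to 35 ms at RTs of 0.3 s. Leave the difference unconverted, or the penalty cancels out.

Ask trainees to press together and to consider their speed before each round, and tell them that responding quickly makes the task harder. Do not disclose the equation or the 1.6 s boundary. Provide a 5 s planning period and a 6 s response limit, and penalize early or absent presses.

This adjustment has limited support and mixed results between labs, so try it first on staff outside the course. Have some pairs react at full speed and others coordinate. If the racers succeed equally often, narrow the fast end further without creating a noticeable jump.

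At analysis, read successes alongside RT distributions and raw gaps, because trainees who just slow down get a wider allowance. Rescore surgeons with nurses they never played with, and confirm that true pairs do better. Subtract those artificial pairs' coherence to reduce effects of the shared task. Select the frequency band from the spectrum averaged across all conditions, since longer trials move the task frequency. Do not assume that the new scoring will increase coherence.

Finally, scores can rise with practice alone. Test some untrained pairs on the same schedule before crediting the course.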